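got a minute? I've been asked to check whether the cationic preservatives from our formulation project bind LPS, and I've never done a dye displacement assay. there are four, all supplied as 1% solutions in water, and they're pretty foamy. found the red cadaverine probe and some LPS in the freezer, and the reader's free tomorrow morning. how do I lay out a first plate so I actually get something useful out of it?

Give each preservative three columns, two with LPS and one without, and keep the bottom row for controls. Check that your probe is BODIPY TR cadaverine, which is quenched by LPS and brightens when displaced. You'll also need a black 96-well plate and ideally polymyxin B.

1. Use 50 mM Tris, pH 7.4, throughout. Prepare 5 mL of 10 µM probe with 20 µg/mL LPS, and 2.5 mL of 10 µM probe alone. Vortex the LPS stock thoroughly first, and leave both mixes in the dark for 30 minutes.
2. Dilute each preservative 1 in 50 in buffer. Assuming 1% means 10 mg/mL of active ingredient, that gives 200 µg/mL.
3. Put 75 µL in row A of its three columns and 50 µL of buffer in rows B to G. Transfer 25 µL down, mixing each time, and discard 25 µL from G.
4. Add 50 µL of probe plus LPS to the first two columns of each set, and probe alone to the third. Your final range is 100 to 0.14 µg/mL.
5. Fill row H with 100 µL triplicates of buffer, probe alone, probe plus LPS, and probe plus LPS with 20 µg/mL polymyxin. Match the final 5 µM probe and 10 µg/mL LPS.
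6. After 30 minutes in the dark, read at about 580 nm excitation and 620 nm emission, setting the gain so the brightest wells don't saturate.

Bubbles spoil readings, so mix gently, reverse pipette the final additions and briefly spin the plate.

Try the controls before filling the rest. LPS should roughly halve the signal or better, and polymyxin should restore much of it. If quenching is weak, try 50 µg/mL LPS.

A rise with dose that's absent without LPS supports binding. Distrust doses that turn cloudy or markedly change the probe-only signal, since surfactant micelles can affect the dye. Even with clear wells and normal controls, long-tailed monocations can peak and then fall, probably because mixed micelles with LPS quench the dye again. If yours do, judge binding from the rising part, as the top doses will understate it. Then repeat any hits with twofold dilutions around the rise.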